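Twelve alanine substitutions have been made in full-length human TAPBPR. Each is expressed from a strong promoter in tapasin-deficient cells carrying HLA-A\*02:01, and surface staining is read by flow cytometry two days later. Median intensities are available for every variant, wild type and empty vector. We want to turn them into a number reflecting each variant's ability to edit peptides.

Normalizing directly to wild type assumes, wrongly, that all rescue reflects editing. Write the signal schematically as F = B + C + E, for background, presumed chaperoning of nascent MHC-I, and engagement of folded MHC-I.

Subtracting vector removes only B. The TN6 mutant lacks E, yet rescues with its native anchor and tail, so C can be large.

To make E dominate, remeasure with each luminal domain on the HLA-G transmembrane domain, which permits surface expression. Then (mutant − vector)/(wild type − vector) approximates relative E, a proxy for editing, provided that chimeric TN6 scores near zero.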